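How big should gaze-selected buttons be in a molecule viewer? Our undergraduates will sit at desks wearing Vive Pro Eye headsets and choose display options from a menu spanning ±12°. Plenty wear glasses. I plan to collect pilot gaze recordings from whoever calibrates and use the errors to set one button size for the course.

Size them from a pilot that retains glasses wearers. Even when calibrated, they are less accurate and less precise, and miss by 5° or more roughly ten times as often as others. Taking only those who calibrate immediately could leave them underrepresented and your buttons too small.

Hands-on experience, though informal, is that glasses tend to tuck the lower rubber flaps over the tracking illuminators, sometimes with no visible sign in the display. Fold the flaps down and let the headset warm until the lenses stop misting, and calibration generally works. When it doesn't, check flaps and mist, refit and try again before dropping anyone.

In each session, show head-fixed markers across the menu at its depth. Omit the opening 0.5 s per marker and use the next 1 s to get the mean and standard deviation of angular error. Compare candidate layouts against the glasses wearers' results separately, since a class average can hide their difficulty. Choose a size and spacing at which their gaze distinguishes adjacent buttons, and keep the marker check in class.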